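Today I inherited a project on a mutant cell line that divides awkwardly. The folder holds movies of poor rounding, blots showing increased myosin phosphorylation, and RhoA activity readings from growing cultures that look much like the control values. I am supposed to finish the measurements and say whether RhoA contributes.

These readings come from pooling cells of every cycle stage into one tube. An increase confined to G2, which Rac1 loss can produce, would barely move that average. I will therefore assay both genotypes three ways: freely cycling, held at G1/S by double thymidine, and held in G2 by roughly 9 µM RO-3306 for 16–20 hours. The G2 pair matters most. Once DNA profiles show similar enrichment, I'll harvest without releasing the cells and compare mutant against control within each condition, remembering that my mutant could differ in another phase.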